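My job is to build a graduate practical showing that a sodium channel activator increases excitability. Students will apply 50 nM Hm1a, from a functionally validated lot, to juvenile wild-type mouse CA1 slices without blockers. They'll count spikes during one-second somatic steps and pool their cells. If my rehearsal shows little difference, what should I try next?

Bad peptide would be anyone's first guess, but this lot is validated.

I should look instead at the stimulus, which is prolonged and applied close to the output. Such a test can be blind to extra gain on the input side, whereas a barely sufficient signal sent by the normal route exposes it. Somatic current probably misses the dendrites' amplification of synaptic potentials, so the class could go home believing that Hm1a does nothing.

I'll keep the dose and switch to Schaffer collateral stimulation. Each pair will hold a cell near −60 mV and find the strength giving four to six spikes from ten shocks at 1 Hz. They'll tape down the dial, add drug or vehicle, and repeat. Ten trials are too noisy to judge one cell, so we'll still pool the changes.

They can patch pyramidal cells as well as oriens interneurons, since Hm1a raises single-shock spike probability in both without any need to block inhibition.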